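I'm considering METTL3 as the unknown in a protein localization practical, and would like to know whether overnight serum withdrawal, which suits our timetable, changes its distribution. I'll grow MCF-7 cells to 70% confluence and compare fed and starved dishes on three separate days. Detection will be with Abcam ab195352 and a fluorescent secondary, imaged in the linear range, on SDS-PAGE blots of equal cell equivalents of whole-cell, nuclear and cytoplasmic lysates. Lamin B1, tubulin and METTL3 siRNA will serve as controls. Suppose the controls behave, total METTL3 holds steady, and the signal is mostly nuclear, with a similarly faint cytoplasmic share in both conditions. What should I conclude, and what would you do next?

That result would mean METTL3 is predominantly nuclear in your MCF-7 cells, with no detectable redistribution after overnight serum withdrawal. Loading equal cell equivalents makes the shares directly comparable, whereas equal protein would have overrepresented the nucleus perhaps two- to fourfold.

The likely artifacts do not fit your observations. METTL3 runs near 70 kDa, close to lamin B1, but loss of the band with siRNA argues against mistaking lamin or another protein for it. Soluble nuclear proteins can leak during fractionation while lamins stay behind, so the faint cytoplasmic band may not be a true pool. However, leakage would make you underestimate the nuclear share, leaving the assignment intact. Saturation is an unlikely mask for a shift because you imaged in the linear range, and steady total METTL3 argues against substantial export followed by degradation.

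There is some risk of missing a small movement. If the cytoplasmic share rose from 5% to 8%, the nuclear signal would fall by only about 3%, well within ordinary blot variation of perhaps 10 to 20%, and the faint band might be too close to background to settle it. A shift large enough to change a student's answer, say to a third of the total, would strengthen that band severalfold and be hard to miss on three separate days. You have not shown how strongly starvation suppressed growth signaling, so the conclusion applies to this overnight treatment, which is the one your timetable needs.

I would adopt METTL3 as the unknown and use overnight withdrawal, with no further experiments. Write up the protocol exactly as you tested it, keep your blots as the demonstrators' reference, and give “predominantly nuclear” as the expected answer.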